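A hurried observer sees round holes in a section of grafted bone and reports abundant fat. Yet stains can show that these holes contain no fat cells; they are probably remnants of the implantation gel. Any count based on shape risks including other things that share it.

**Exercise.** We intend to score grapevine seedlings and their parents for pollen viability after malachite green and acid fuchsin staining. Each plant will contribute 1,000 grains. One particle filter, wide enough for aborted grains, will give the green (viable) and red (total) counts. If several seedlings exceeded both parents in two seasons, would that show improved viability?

**Solution.** The filter accepts rounded spots as grains, much as the observer accepted holes as fat. Here the false entries are small stained blobs, probably extruded cytoplasm, on the viable pollen of some genotypes. They appear in green only, raising the percentage. A seedling prone to them could seem superior in both seasons without being so.

Unlike the graft, this usually needs no further stain, because the blobs are small. Measure hand-classified objects across the family and set separate minimum areas: below the smallest aborted grains in red, and just below the smallest-grained plant's viable grains in green. Recount, inspect what disappears, and confirm the leading seedlings and both parents by hand.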